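When you knock out Ezh2 to find what it represses in a tumor, it is unsafe to treat monolayers as representative or to assume that classic Polycomb targets will respond. In mouse lung adenocarcinoma, Ezh2 deletion raises Hox expression in monolayers, while Hox genes stay silent in tumoroids and tumors. Many expression signatures even move in opposite directions. Some responses do carry across: Foxp2 rises in all three settings, so monolayers still detect it.

Compare null with wild-type cells within each system, and use tumoroids alongside freshly sorted tumor cells. Tumoroids match tumors better than monolayers do, though they are harder to expand and you should expect only a handful of shared, significantly upregulated genes. As a starting point, seed roughly 5000 cells per 24-well Transwell insert in a 1:1 mix of supplemented DMEM/F-12 and growth factor-reduced Matrigel. Refresh the 500 µL of lower-chamber medium every other day for 10–14 days, and confirm excision by PCR.

A workable way to choose targets is to take genes upregulated in both tumoroids and sorted cells (log fold change above 0.5, FDR below 0.05), then keep those losing at least half their H3K27me3 by spike-in-normalized ChIP. Validate candidates by restoring wild-type or catalytically inactive EZH2.

EZH2 deposits repressive H3K27me3, and its catalytic activity represses Foxp2. Null tumoroids lose most H3K27me3 peaks but retain some, mainly at promoters, including those of Hox genes. This residual mark may keep Hox silent. Alternatively, monolayer conditions may favor a cell state with Hox activators that tumoroids lack, in which case the mark would be a poor guide to expression. Starting from measured expression works under either explanation.

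If your system differs, run RT-qPCR for several Hox genes and Foxp2 in wild-type and verified null cells, both cultured and freshly sorted from tumors. Use a gene that rises in both as your positive control.

The Hox contrast holds in KRAS G12D, Trp53-null mouse lung adenocarcinoma. It is untested with matched media, acute deletion, inhibitors, loss of other PRC2 subunits, human cells or other tissues, so treat agreement between formats as an open question there. FOXP2 mRNA also rises with EZH2 inhibition in human lung cancer lines.

By default, choose Ezh2 targets from tumoroids checked against tumor cells, and use Foxp2 rather than Hox as your positive control in mouse lung adenocarcinoma.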